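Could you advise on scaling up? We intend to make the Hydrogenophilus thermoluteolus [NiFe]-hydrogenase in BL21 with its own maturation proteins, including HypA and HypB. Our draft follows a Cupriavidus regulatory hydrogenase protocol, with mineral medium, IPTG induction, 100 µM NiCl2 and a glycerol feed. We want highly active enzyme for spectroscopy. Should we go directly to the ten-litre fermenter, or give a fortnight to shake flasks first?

Your draft changes the enzyme while keeping the cofactor supply that suited the old one. Related proteins, made under different conditions, can respond in opposite ways to the same supplement, so an inherited concentration may lie beyond the new optimum.

In your case that concentration is the 100 µM nickel. The regulatory hydrogenase can keep gaining up to that level, even with a permease. But the Cupriavidus soluble hydrogenase in M9 autoinduction is satisfied by 1 µM, and more does nothing or reduces activity. For that enzyme, high nickel only partly replaces HypA and HypB, and doesn't mimic a permease. Findings vary between groups and the cause is unknown, so I can't tell which pattern yours will follow. You could fill the fermenter with needlessly weak enzyme and blame the host.

Take the fortnight. Using the medium and induction intended for the fermenter, set up three flasks each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Record growth, which may suffer at the top dose, and assay specific activity after identical harvest and lysis. Take forward the lowest concentration that matches your best activity.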